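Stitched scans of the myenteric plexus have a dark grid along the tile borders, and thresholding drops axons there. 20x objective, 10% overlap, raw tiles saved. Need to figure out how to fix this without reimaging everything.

This is almost certainly uneven illumination (vignetting), which you can fix by flat-field correcting the raw tiles and restitching.

1. Make a median projection of many tiles from one channel. A bright center with dark edges confirms it. If it looks flat, check the stitcher's blending and tile positions instead.
2. Run the BaSiC plugin in Fiji on the tiles, ideally 50 or more, separately for each channel and imaging session. Start with flat-field estimation only. The profile should be smooth, so add more tiles if you can see ganglia in it. For z-stacks, apply the same profile to every plane.
3. Restitch with Grid/Collection Stitching, using 10% overlap, computed overlap and linear blending.
4. Subtract background with a rolling ball wider than your thickest structures, then threshold. Check that axons stay continuous across the old seams.

If the grid persists, image a uniform fluorescent slide with the same optics, subtract a dark frame from both that reference and your tiles, and divide the tiles by the reference normalized to its mean.

Sharp dark strips only on edges already exposed by a neighboring tile indicate bleaching. In that case, keep the first-acquired tile in each overlap or use maximum intensity fusion. For any remaining dropout, try a Tubeness filter and local thresholding, with identical settings across groups.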